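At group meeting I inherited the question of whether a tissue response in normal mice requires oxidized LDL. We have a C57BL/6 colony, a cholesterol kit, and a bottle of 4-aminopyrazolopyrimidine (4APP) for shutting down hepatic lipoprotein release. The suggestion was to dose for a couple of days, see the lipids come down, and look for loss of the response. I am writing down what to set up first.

Make a fall in oxidized LDL per mL of plasma the test of success, and establish it before interpreting the tissue. I need this because exposure is roughly the amount of LDL times how oxidized it is. The drug can remove half while oxidation of the rest almost doubles, which would leave me where I started despite a convincing cholesterol result.

I will stabilize samples at once with EDTA and antioxidants, then assay equal volumes for apolipoprotein B (apoB) and E06-reactive oxidized phospholipid against native and oxidized standards. Assay precision and vehicle variability will fix my threshold. The E06/apoB ratio stays separate as a per-particle measure. Hydroperoxides per unit protein in gel-filtered LDL, multiplied by LDL concentration, will provide a second estimate.

If exposure holds steady, I will also limit oxidation by using Nox2-deficient mice, with vehicle controls for both genotypes. Any lost response should return with oxidized LDL but not with verified native LDL at equal apoB. Little evidence underlies the expected offset, all of it short-term, so my own plasma measurements will settle it.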